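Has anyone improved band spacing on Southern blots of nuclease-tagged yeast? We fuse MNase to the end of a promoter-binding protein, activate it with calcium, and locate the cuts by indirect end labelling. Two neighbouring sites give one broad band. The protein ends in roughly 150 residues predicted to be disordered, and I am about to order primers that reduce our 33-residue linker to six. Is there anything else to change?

**Best answer:** Keep the 33 residues. Your disordered tail is already part of the tether, so the deletion will probably leave that band just as broad. On proteins whose terminus is held away from DNA, the same edit can eliminate cleavage altogether. Both effects arise before the DNA reaches a blot or sequencer. Look at what separates the binding domain from each end, and consider moving MNase to the N terminus with the long linker. Few proteins have been examined, so if you still build the short fusion, run both in adjacent lanes.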